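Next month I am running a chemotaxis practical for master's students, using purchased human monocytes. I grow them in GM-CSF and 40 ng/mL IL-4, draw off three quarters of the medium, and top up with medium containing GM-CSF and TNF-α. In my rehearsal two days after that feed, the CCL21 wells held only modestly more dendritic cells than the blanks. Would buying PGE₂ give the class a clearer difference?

Try getting rid of the IL-4 first. Your exchange could leave up to 10 ng/mL, and a tenth of that is sufficient to dampen CCR7 during TNF-α maturation, weakening the response to CCL21. Harvest the immature cells, taking care to keep those in suspension, and put them through three large washes of RPMI alone. Reseed two days before class in RPMI plus 10% serum, 1000 U/mL GM-CSF and 20 ng/mL TNF-α, leaving IL-4 out. The data are sparse and do not show how this compares with PGE₂, so rehearse with washed and unwashed cells.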